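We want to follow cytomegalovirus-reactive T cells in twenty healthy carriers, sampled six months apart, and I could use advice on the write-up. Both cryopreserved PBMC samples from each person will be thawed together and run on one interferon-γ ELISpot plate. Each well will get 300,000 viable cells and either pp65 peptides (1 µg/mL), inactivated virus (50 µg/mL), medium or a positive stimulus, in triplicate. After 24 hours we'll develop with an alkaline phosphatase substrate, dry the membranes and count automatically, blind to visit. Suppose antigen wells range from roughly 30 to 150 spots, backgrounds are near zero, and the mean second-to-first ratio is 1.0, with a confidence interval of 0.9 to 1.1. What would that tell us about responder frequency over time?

Each ELISpot spot marks where one cell secreted interferon-γ, so background-subtracted spots divided by cells plated estimate the frequency of responding cells. Your counts correspond to roughly 100 to 500 per million PBMC.

That proportionality could fail if spots merged or activation varied with cell density, which might hide a change. Merging generally becomes important at several hundred spots per well, however, and 30 to 150 are readily resolved. Using 300,000 cells gives good contact with antigen-presenting cells, and both visits have the same density on the same plate. The ratio can be taken at face value.

Your result would show that the average frequency of cytomegalovirus-reactive, interferon-γ-secreting cells was stable over six months. You could write: "Responding-cell frequencies were similar at the two visits (mean ratio 1.0, confidence interval 0.9 to 1.1), consistent with an average change of no more than about 10% in either direction." Report pp65 and inactivated virus separately, and plot each person's paired values to show how closely individuals follow that average.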